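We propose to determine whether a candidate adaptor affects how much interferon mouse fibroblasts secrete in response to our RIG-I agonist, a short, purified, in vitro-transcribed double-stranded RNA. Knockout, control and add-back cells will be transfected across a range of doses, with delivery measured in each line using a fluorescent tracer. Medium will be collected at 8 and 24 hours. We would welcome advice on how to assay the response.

Uneven delivery would be most reviewers' first query, but the tracer already addresses it.

I paused over the use of a single stimulus to assess a knockout, because the choice of stimulus can hide a partial defect. Wild-type Sendai virus, for instance, elicits normal interferon from TRAF6-deficient fibroblasts although TRAF6 contributes to RIG-I signalling. The suspected, unconfirmed explanation requires viral antagonist proteins in the cell, and the mistake lies in letting that virus speak for other stimuli.

Purified RNA supplies no viral proteins, and this RNA is itself the subject of the question. Equal secretion would therefore be a sound answer for this agonist over these doses and times.

I recommend ordinary IFNα and IFNβ ELISAs. Include mock-transfected wells, dilute samples into the standard range, and compare the three lines' dose responses across independent experiments, attributing a difference to the adaptor if the add-back reverses it.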